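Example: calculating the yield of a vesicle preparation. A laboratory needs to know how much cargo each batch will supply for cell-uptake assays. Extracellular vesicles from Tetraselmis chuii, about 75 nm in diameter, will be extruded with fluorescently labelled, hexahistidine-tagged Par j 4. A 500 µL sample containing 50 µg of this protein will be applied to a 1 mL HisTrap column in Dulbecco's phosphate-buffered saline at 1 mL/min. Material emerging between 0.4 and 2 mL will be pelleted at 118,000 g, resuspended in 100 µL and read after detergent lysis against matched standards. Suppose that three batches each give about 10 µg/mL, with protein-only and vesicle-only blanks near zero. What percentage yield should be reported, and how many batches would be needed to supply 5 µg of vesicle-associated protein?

Let's first get the amount: 10 µg/mL in the 0.1 mL resuspension is 1 µg, from 50 µg applied.

Now we ask what separates our sample from its standards. Vesicles could add algal pigment fluorescence or quench the packed dye, but the vesicle-only blank is near zero, lysis disperses the cargo, and the standards are matched. Free protein surviving the column and spin could also inflate the reading, but the protein-only blank shows that this is negligible.

Could the column remove vesicles too? At 75 nm they should pass between the beads, although some may stick, especially if they expose His-tagged cargo, and pelleting will lose some more. Those losses don't cancel, since our input never experienced them. They would matter if we were claiming loading efficiency at extrusion. But we want the amount each batch delivers, and we measure that after the losses, so even substantial retention is already counted.

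We should report a 2% recovered yield, or about 1 µg of vesicle-associated protein per batch. Supplying 5 µg takes five batches, with a sixth being sensible to cover material used for measurement and ordinary variation.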